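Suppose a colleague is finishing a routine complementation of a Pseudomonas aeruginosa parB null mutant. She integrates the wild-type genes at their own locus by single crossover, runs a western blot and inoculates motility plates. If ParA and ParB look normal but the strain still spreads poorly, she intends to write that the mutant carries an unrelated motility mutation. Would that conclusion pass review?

The usual reasoning is that once the protein is back, any remaining defect must come from another gene. But bulk protein levels do not prove function, and her strain still carries the vector, a duplication and the null allele. Such a parB integrant can look normal on a blot while swimming, swarming and even chromosome segregation stay defective, although restoring the locus corrects all three. The integrant's failure is unexplained and rests on one unquantified observation, so she needs to measure how much rescue she has.

The most important addition is a true revertant.

1. Integrate wild-type gidB-parA-parB on a sacB suicide vector. If her construct already fits that description, she can use the existing integrant.
2. Select the second crossover on sucrose. Excision can leave either allele, so confirm the wild-type locus by PCR and sequencing.
3. Grow wild type, mutant, integrant and revertant in the same medium to the same growth phase, since both affect anucleate frequency.
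4. Score growth, swimming, swarming and ParB foci separately, and blot for both Par proteins.
5. Count anucleate cells among at least 1,000 mutant cells and about 5,000 revertant cells, with counts of the other strains alongside. The mutant can give about 2% during exponential growth in rich medium. Finding none among N cells sets a 95% upper bound of about 3/N.

She can also put the construct into both wild type and mutant, then compare a few independent clones with their parents for motility and anucleate cells. If it harms the wild type, it needs redesigning. A working construct is still useful for excluding a polar effect, because reversion repairs polarity and loss of ParB together.

The conclusion should not pass yet. She should look for another mutation only if the verified revertant remains defective.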